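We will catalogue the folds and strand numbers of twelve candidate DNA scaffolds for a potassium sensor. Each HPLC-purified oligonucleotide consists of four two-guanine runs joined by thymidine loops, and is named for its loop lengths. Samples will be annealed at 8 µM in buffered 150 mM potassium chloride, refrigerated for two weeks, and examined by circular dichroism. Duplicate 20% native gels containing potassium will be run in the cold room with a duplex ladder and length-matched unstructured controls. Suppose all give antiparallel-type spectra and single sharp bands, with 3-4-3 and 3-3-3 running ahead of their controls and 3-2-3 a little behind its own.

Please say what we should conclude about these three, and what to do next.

The tempting reading is that 3-4-3 and 3-3-3 are folded monomers and 3-2-3 is a dimer, but those assignments are not equally secure. The spectra support antiparallel quadruplex formation in all three without counting strands or reliably separating chair from basket folds. They also make wholesale unfolding an unlikely explanation for the slow band. Potassium in the gel and cold running should preserve the structures, while two weeks of equilibration and single sharp bands argue against a mixture of trapped forms or aggregates.

My concern is the step from mobility to strand number. Gels size duplexes well because their shape and charge per unit length are nearly constant. These oligonucleotides are only 16 to 18 bases long, so folding may reduce their drag only modestly, while bound potassium lowers their effective charge and protruding loops add drag back. A monomer could therefore run slightly behind its unstructured control. Conversely, a tightly packed dimer carries twice the phosphates and could run surprisingly close to a floppy single strand. Neither the duplex ladder nor the controls calibrate those effects, and duplicate gels would simply repeat them.

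A real change in assembly remains quite plausible. A two-thymidine central loop may struggle to span the distance that three or four can, favouring either a two-stranded structure or a different monomer that stacks in pairs. The reversal in mobility makes 3-2-3 the best dimer candidate, but I would not choose a sensor scaffold on that evidence.

Record all three as antiparallel-type, with 3-4-3 and 3-3-3 as probable monomers and the strand number of 3-2-3 unresolved. Then measure their masses by sedimentation equilibrium, in the cold, at 8 µM in the same potassium buffer. That measurement is independent of shape and should readily distinguish roughly 5 kDa from 10 kDa.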